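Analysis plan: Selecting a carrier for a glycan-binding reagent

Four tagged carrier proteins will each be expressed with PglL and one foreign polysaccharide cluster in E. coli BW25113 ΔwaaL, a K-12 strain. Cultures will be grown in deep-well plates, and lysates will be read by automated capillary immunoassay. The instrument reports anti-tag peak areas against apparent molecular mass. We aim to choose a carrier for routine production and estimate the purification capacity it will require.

We will assess the host before ranking carriers. Although K-12 produces no O-antigen, its remaining O-antigen genes can suppress glycosylation after waaL is removed. A screen confined to that background could make every carrier look poor for a shared reason.

1. We will record which native cluster genes are present and confirm foreign glycan synthesis by immunostaining a ligase-positive strain. Staining will not be taken as evidence of efficient transfer.

2. Baseline conversion will be G/(G+U), where G is the background-corrected area of all glycosylated species and U is the unmodified peak area. Dilutions will establish that signals are unsaturated. Glycan-specific serum and controls without PglL will define the glycosylated region. No figure from another host will substitute for this measurement.

3. If conversion is high, we will retain the host. If most carrier is unmodified, our first intervention will be to delete wbbH through wbbL by Lambda Red recombination and excise the marker. We will preserve wecA and necessary precursor genes, and check whether the foreign pathway relies on any enzyme being removed.

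4. Parent and mutant will then carry identical plasmids on the same plates. Both will receive 1 mM IPTG at OD600 0.6-0.8 and grow for 10-12 hours at 30 °C. Conversion will be compared within each carrier, using the same sample preparation.

5. Leading combinations will be grown in flasks to measure purified conjugate sugar per litre. This guards against a fraction that improves only because less carrier is made. Carrier choice and column size will rest on yields in the final host.

6. Persistently low conversion will prompt checks of glycan supply and expression balance.

The deletion takes priority because it can shift a susceptible system from a small minority of carrier modified to a large majority. That expectation rests on blots of few systems, and the mechanism is unresolved, so our paired comparison will decide whether we adopt it.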